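A reporter cell carrying a self-reactive T cell receptor can glow green beside dendritic cells that were never fed its target protein. Those cells make the protein themselves, and probably present scraps of it. Against so bright a background, deliberate feeding barely registers, and a real receptor can fail the test.

A computer model can have a comparable problem. Asked to predict a signalling receptor alone, AlphaFold 3 may plug the partner's docking site with the receptor's floppy tail, probably favouring an open shape. In neither case does leaving something out ensure that its role goes unfilled.

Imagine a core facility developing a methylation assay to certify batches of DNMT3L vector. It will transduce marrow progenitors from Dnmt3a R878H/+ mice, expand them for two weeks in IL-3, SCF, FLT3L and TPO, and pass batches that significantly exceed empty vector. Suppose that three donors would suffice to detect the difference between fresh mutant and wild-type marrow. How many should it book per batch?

The booking depends on a blank that can do some of the treatment's work, and such blanks creep toward the positive result. DNMT3L stimulates the methylating enzyme DNMT3A, which remains partly active in these mutants. Like the home-grown antigen or the tail, that activity is there when nothing is added. With three donors, sound batches could be failed.

Empty-vector cultures of this genotype rise above fresh mutant marrow, unlike those lacking DNMT3A altogether, probably because the cytokines sustain the enzyme's expression. If culture erases a fraction f of the deficit, the required sample grows by about 1/(1 − f)², assuming equal variance and rescue to wild-type levels. A working guess for f is 0.25 to 0.5, which turns three donors into six to twelve. The facility should reserve twelve, and schedule a full two-week empty-vector pilot before settling on fewer.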